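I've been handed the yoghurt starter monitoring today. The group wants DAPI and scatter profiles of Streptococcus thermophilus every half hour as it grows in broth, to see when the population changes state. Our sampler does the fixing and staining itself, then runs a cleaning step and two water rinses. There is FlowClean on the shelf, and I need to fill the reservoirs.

Each profile comes from cells incubated in a chamber that has just held cleaner. Residue is probably why neat or 10% FlowClean can shift patterns, and I could mistake that for physiology. Neat barely outcleans water, either. So I'll make 1%, using 2 mL plus 198 mL of ultrapure water, wash the whole sample path every cycle and keep both rinses. I should still expect around 1–4% carryover, nowhere near 0.1%. Few species have been checked, so I'll run blanks after culture and compare my profiles with manually stained ones.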